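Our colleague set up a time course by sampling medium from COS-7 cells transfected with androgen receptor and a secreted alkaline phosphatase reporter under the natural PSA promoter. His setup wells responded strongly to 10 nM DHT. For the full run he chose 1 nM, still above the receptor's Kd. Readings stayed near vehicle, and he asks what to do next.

The usual first move is to repeat the transfection, but perfectly transfected cells could look like this. Despite tight hormone binding, PSA can remain almost off at 1 nM and climb steeply by 10 nM. He should run vehicle, 1, 2, 3, 5 and 10 nM alongside a tandem-response-element reporter. If that responds at 1 nM while PSA needs more, the promoter probably explains his flat trace, and he should raise the dose or switch reporters. Not every laboratory sees this threshold, so that check should precede another time course.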